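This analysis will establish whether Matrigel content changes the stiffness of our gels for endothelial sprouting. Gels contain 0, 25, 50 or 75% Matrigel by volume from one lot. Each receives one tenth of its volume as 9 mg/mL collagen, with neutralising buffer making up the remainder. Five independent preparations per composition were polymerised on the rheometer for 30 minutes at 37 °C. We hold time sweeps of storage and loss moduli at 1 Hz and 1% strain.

Softening at intermediate compositions is a concern when dilute collagen and Matrigel are mixed so that one replaces the other. Collagen concentration then falls as Matrigel rises, and the network loses stiffness steeply. Here every gel contains 0.9 mg/mL collagen, because Matrigel replaces only buffer. Collagen dilution cannot explain a difference between groups, so a direct comparison with the collagen-only gel answers the question.

1. We will inspect each time sweep to confirm that the storage modulus, G′, exceeds the loss modulus and has levelled off. Runs will be excluded only for recorded technical faults, such as bubbles, drying or an underfilled gap.

2. We will take G′ at 30 minutes as the outcome. Each independent preparation will contribute one value, since successive readings of the same gel are not replicates.

3. We will plot all values against Matrigel percentage, showing each group's geometric mean and 95% confidence interval.

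4. We will fit a one-way analysis of variance to log G′, with composition as a four-level factor. Residual plots will be checked for unequal spread and marked departures from normality.

5. We will compare each Matrigel group with the collagen-only group using Dunnett's procedure at a two-sided 5% level. If spreads differ substantially, we will use Welch comparisons with Holm correction. Stiffening is possible, but no direction will be assumed.

6. We will convert the differences back to fold changes with confidence intervals. A nonsignificant result will not be taken as proof of equal stiffness.

Any difference will be reported as the effect of adding Matrigel to 0.9 mg/mL collagen, for this lot and these gelation conditions. Each formulation's measured modulus will accompany it into the sprouting experiments.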